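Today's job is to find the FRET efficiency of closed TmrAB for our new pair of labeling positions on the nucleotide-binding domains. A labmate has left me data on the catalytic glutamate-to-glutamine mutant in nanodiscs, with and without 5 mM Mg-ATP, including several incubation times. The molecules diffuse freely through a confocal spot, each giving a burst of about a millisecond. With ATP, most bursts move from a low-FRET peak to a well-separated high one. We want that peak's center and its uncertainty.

Is the mutant good enough here? It causes trouble when someone takes a closed structure as a promise that each molecule will stay shut for minutes. In some transporters the mutant reopens as quickly as wild type, which spoils a long reference trace or a bleaching estimate. For those jobs I would compare its occupancy and dwell time with those of vanadate-trapped wild type.

But each of these molecules is seen for a millisecond. Even a closed state lasting only a few seconds would outlive a burst thousands of times over. All I need is plenty of closed molecules, and the histogram already shows them. I will use the mutant and do the ordinary analysis.

First, I will estimate the background in each channel and select bursts using the same photon threshold for every sample, so that the histograms are comparable.

Second, I will remove donor-only events and apply our usual filters for aggregates and for dyes that go dark during a crossing.

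Third, I will correct for background, donor leakage and direct acceptor excitation. For each burst I can then calculate E = I_A/(I_A + γI_D), where I_A and I_D are the corrected acceptor and donor counts and γ accounts for differences in quantum yield and detection efficiency.

Fourth, I will look through the incubation series and pool the recordings made after the high-FRET fraction stopped rising, since they offer the largest share of closed molecules.

Fifth, I will fit two populations, using the ATP-free sample to help identify the open one. Leftover open molecules reduce the area of the high peak, but with this separation they should hardly move its center.

Finally, I will resample the bursts to estimate the fitting uncertainty and include the uncertainty in the correction factors. I will report the result as the closed-state efficiency of the ATP-bound mutant at these labeling positions. No further samples are needed.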